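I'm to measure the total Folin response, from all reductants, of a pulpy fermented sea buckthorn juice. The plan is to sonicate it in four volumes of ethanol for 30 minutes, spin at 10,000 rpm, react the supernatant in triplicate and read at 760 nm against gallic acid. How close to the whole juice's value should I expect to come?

Vitamin C interference is the usual objection, but all reductants are meant to count here.

What bothers me is that I'd discard part of a sample and then describe all of it. Whenever the rejected part is rich in the thing measured, the remainder understates it. Software that outlines leaf cells can make them seem small and round, probably because it misses the big, lobed ones.

My rejects are the pellet, which probably holds reactive compounds even after sonication. For this juice I should expect to read roughly a fifth to a third low, however well the triplicates agree.

Filtering first loses signal too, so the change to make is in when I clarify. I'll resuspend the extract, run the whole reaction cloudy, and filter through 0.22 μm nylon just before reading. Standards and blanks will get the same handling, with tubes staggered to equalise reaction times.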